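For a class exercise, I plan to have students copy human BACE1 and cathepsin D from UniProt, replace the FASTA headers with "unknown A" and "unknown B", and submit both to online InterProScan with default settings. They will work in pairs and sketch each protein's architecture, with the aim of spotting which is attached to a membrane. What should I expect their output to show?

The proteins will be unknown to your students, but the server can recognise them by their residues. Software that recognises a query may hand back a record prepared earlier, and anything excluded from that record simply fails to appear.

Both proteins should show an aspartic peptidase domain. BACE1 also has a C-terminal transmembrane helix, but if it receives an incomplete record, the class will decide that both enzymes are soluble.

I can't promise which result you'll get. Around 2013, this website could leave out helix predictions for exact UniProt matches, reportedly for licensing reasons and probably by way of just such stored records. Other versions may behave differently, and a blank can't be read as "soluble" until you have checked.

Before the class, submit BACE1 twice, once unchanged and once with a single conservative substitution away from the termini, hydrophobic stretches and catalytic motifs. Renaming the header won't force a new calculation. If only the altered copy shows the helix, the problem is present, so have the students run TMHMM directly on both originals and draw the anchor from that.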